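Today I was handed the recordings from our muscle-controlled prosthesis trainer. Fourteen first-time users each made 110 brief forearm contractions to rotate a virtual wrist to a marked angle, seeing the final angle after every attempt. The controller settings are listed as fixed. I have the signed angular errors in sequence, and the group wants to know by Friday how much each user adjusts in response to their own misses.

Above all, I need to find where each user's performance settles and estimate only from there. Newcomers must discover how much rotation a contraction buys, and while they do, their errors will be big and mostly on one side. If I fit all 110 attempts, those points will dominate and lower the rate, and I will largely be ranking people by their first guess. A state-space model with one constant rate would be driven by the same points.

I could just take everyone's last thirty attempts, but that wastes good data from fast learners. I will choose the boundary individually.

1. I will confirm that the logs contain no catch-trial perturbations. Those restart learning and would call for regressing the next error on perturbation size, which measures something else.
2. I will fit an intercept-only bisquare regression to attempts 101 to 110, giving a robust mean error and its standard error, SE.
3. I will save the 95% interval width, 2·t(0.975, n−1)·SE, for those n attempts.
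4. I will repeat this starting from attempt 100, then 99, and on down to 1.
5. I will keep whichever start gives the slimmest interval.
6. From that start onward, I will robustly fit e[t+1] − e[t] = b0 + b1·e[t] to the errors, recording −b1, its confidence interval, and the attempts used.

Even a user who never settled will get a window, so I must plot all fourteen with the boundary marked and look for flat errors near zero. Very short windows get flagged. The rule's backing is mainly simulated, and I cannot claim that it beats likelihood-based state-space fitting, so I will also move each start somewhat later and see whether the rate holds.

Finally, the rate is roughly one minus the lag-one autocorrelation, so uncorrected independent noise would score about one. I will present it as an index, beside the values from shuffling each user's retained errors.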